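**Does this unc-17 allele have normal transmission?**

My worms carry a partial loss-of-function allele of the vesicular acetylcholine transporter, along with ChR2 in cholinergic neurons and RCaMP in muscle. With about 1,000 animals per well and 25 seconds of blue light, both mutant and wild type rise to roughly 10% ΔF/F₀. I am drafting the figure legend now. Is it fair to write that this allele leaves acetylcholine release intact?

**Best answer:** Not yet, because you stopped before the informative part. Worms that load vesicles badly can still reach a wild-type peak, probably through heightened muscle excitability. Their weakness appears when they must keep releasing.

Leave the light on for two minutes, remove its fluorescence offset, and divide each ΔF trace by its own peak. Subtract the wild-type curve from the mutant curve. Values turning negative after about 20–25 seconds indicate earlier fatigue. For a single number, try the normalised mean over 90–120 seconds, but check this untested index on fresh controls first.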